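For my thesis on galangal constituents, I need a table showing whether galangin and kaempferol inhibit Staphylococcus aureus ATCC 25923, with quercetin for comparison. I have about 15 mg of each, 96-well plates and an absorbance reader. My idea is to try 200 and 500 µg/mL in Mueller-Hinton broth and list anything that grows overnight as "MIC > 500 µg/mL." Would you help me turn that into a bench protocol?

Cover 8–512 µg/mL in twofold steps for each compound. In broth cultures of this strain, all three inhibit within a narrow window, and turbidity returns at two to four times the minimum inhibitory concentration (MIC). Your two doses could both miss that window. Keep the upper end as well, since quercetin can need about 300 µg/mL. Results differ between labs even for one compound, so use the series to check how your own culture responds.

1. Dissolve each flavonol in DMSO at 10.24 mg/mL. Make six successive twofold dilutions in DMSO, ending at 0.16 mg/mL.
2. Dispense 10 µL of each of the seven solutions into triplicate wells. Bring each to 200 µL with about 5 × 10^5 CFU/mL in Mueller-Hinton broth. All will contain 5% DMSO.
3. Add untreated growth controls and 5% DMSO solvent controls. Prepare cell-free blanks for every compound at every concentration, because these substances are colored and poorly soluble, and the reader detects particles along with bacteria.
4. Incubate at 37 °C and measure OD600 at 20–24 hours. Don't score early, as inhibition above the window can disappear by the next day.
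5. Subtract the matching blanks and look at every well, including those at doses below a cloudy one.
6. If inhibition drops at higher doses, confirm it with colony counts or with replicated, blank-corrected growth curves read hourly for 24 hours.

Precipitation or aggregation is one possible reason for such a drop, but you don't need to settle the cause to find the activity.

Give your table columns for the range tested, the lowest concentration preventing growth, and any higher concentrations permitting growth. Reserve "MIC > 512 µg/mL" for a compound that allows growth at all seven doses.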